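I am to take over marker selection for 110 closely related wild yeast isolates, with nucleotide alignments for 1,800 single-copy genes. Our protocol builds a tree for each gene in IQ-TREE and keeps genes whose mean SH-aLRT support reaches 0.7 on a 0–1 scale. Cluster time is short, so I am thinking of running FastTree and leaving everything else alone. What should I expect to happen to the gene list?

Above all, I should keep the cutoff with the program it was set for. FastTree's SH-like supports are computed differently from SH-aLRT and can average much higher in nucleotide trees full of close relatives. A threshold that passes about half the genes in IQ-TREE can pass about nine in ten in FastTree, and searching harder doesn't close the gap. This is known from core genes of Stenotrophomonas and related bacteria, so for my yeasts it is a risk to check. I could end up with a list that has hardly been filtered.

The job needs these steps.

1. I build each gene tree in IQ-TREE with ModelFinder, `-fast` and SH-aLRT supports.
2. I average the internal branch supports of each tree and divide by 100.
3. I keep genes scoring at least 0.7, a workable threshold though not a proven optimum.
4. I calculate the fraction kept and report it with the program and cutoff. If almost everything passes, the filter is doing little. A shorter list doesn't guarantee a better species tree, either.

What about cluster time? With default searches, using IQ-TREE for both gene trees and the species tree can take around six times as long as FastTree. If even fast mode won't fit, I will put 30–50 genes through both programs, bring the supports onto one scale, and compare pass decisions and rankings.

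Matching decisions would let me use FastTree at 0.7. If the scores shift but the genes stay in the same order, I would first try moving the FastTree cutoff to reproduce IQ-TREE's choices. That isn't an established fix, so I would verify it on other genes. If the order changes substantially, no cutoff will recover the same list, and I stay with IQ-TREE.

I'll book the time for IQ-TREE in fast mode and switch only if that comparison supports it.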